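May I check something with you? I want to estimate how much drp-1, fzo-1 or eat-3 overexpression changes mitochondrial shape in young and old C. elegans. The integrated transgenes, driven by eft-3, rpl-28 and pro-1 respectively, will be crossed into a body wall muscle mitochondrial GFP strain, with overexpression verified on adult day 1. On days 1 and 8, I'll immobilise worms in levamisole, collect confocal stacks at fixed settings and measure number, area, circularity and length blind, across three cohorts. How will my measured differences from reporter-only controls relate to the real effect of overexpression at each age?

I first wonder whether overexpression verified on day 1 will persist to day 8, since losing it could mimic an effect that fades with age. To hide the phenotype, the excess protein would have to fall close to control levels and the network would have to recover. These are integrated transgenes with housekeeping promoters, and array silencing is mainly a germline problem. Some decline in muscle is plausible, but shutdown within a week is unlikely. A modest decline would simply be part of these lines' real effect at that age.

Next I consider levamisole, which contracts muscle and can disturb mitochondria during prolonged mounting. It would have to affect the genotypes differently, or fragment everything enough to erase their differences. With prompt imaging and identically mounted controls, I expect little of either. The controls also share the reporter and normal age-related fragmentation.

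I therefore expect your differences from age-matched, reporter-only controls to track the real effects in direction and approximate size on both days, within confocal resolution. If a difference narrows by day 8, I would read that as real convergence, for example as control mitochondria fragment with age.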